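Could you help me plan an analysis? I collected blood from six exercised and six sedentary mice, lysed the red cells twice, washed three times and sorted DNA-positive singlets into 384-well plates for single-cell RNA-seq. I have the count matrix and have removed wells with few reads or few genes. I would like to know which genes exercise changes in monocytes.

Plan for haemoglobin transcripts in perhaps two-fifths of passing wells, sometimes at very high levels. Red cells lack nuclei, so survivors can accompany leukocytes through your gate. Score every well as the mean of log(counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Cut the histogram at its valleys to define tiers, or keep the score continuous if there are none. Retain clear monocytes with adequate non-globin depth, and include the tier as a covariate. Evidence on frequency and adjustment is limited, so measure your own rate and confirm exercise effects in globin-free wells.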